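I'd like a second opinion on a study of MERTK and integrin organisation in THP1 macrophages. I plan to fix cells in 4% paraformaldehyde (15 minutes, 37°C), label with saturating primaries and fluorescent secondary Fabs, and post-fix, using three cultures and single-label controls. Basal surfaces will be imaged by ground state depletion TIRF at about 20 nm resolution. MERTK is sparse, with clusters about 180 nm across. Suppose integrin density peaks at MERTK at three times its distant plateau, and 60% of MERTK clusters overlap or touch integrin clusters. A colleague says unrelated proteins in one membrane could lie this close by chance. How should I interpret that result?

A radial density profile measures how much integrin lies at each distance from MERTK. If the two proteins are placed independently in the same membrane, MERTK samples the average integrin density and the profile is flat, however abundant or clustered the integrin is. The distant plateau therefore already represents the chance proximity your colleague has in mind.

Your peak is three times that level, which random placement would not reproducibly give across three cultures. Repeated blinking inflates apparent clustering within a channel but does not itself correlate two independent channels, and your single-label controls cover bleed-through.

The 60% figure is weaker on its own, because 180 nm clusters could often touch an abundant partner accidentally. Its chance value depends on integrin coverage, which you can account for by randomising MERTK positions within the cell footprint.

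I would interpret the result as real enrichment of integrin at MERTK clusters on the basal surface, with the threefold peak as the main evidence and the overlap as supporting description. At 20 nm resolution, this means shared nanoscale neighbourhoods, without establishing direct binding.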